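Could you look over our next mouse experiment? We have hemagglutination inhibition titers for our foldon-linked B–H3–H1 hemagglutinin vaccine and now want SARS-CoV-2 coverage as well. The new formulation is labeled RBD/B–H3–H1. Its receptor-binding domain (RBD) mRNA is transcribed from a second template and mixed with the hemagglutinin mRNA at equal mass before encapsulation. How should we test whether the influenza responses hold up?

The usual first move is to compare the mixture with the influenza vaccine alone, and that is right here. Order becomes a concern when an antigen is fused ahead of B hemagglutinin, which can reduce B and neighboring titers despite foldons and long linkers. Your RBD has its own transcript, so B still leads its chain. Keep both constructs, match the hemagglutinin mRNA dose, and assay all three strains. Report each ratio as 2^d with its confidence interval, where d is the mixture's mean log2 titer minus the control's.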